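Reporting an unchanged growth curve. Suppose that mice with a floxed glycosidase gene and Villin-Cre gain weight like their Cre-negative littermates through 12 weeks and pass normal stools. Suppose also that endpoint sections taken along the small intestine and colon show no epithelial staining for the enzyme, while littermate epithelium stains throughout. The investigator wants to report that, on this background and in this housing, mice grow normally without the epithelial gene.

Read the staining first: it shows no remaining positive epithelium, so the conclusion is sound. Healthy knockouts mislead when a driver leaves patches undeleted. With Lsd1, such mice can appear well although complete intestinal epithelial loss causes poor weight gain and usually diarrhea. Results differ between labs, which is why deletion needs checking in one's own colony, and these sections supply that check. With no patches left, a second driver is unnecessary. Report normal growth without the epithelial gene, stating the driver, background and housing, and include the stained sections.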